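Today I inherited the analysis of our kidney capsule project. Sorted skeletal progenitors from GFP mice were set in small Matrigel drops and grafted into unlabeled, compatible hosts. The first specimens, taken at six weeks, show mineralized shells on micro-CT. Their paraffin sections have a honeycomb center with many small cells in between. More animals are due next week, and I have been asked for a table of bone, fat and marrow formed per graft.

The natural first move is to take the unmineralized interior as marrow and apportion fat from the honeycomb on H&E. But ordinary micro-CT will not identify that soft tissue, and the honeycomb could be either emptied adipocytes or Matrigel that never cleared. I could end up tabulating our carrier as a lineage.

So the holes come first. I will order perilipin staining on the blocks and set aside frozen tissue next week for Oil Red O, which is useless once paraffin processing has stripped the lipid. A fat pad will go through each procedure alongside the grafts. Holes earn the name adipocyte if they have perilipin rims and the lipid stain supports them. If only the fat pad stains, I will enter "non-adipocytic, probably residual matrix." That is an inference, and I cannot assume it applies at this site without checking. Untested holes stay unidentified.

Next, those small cells could be a reaction to surgery or gel. I will put a femur section beside them and look for megakaryocytes, blood-filled sinusoids, and erythroid, granulocytic and lymphoid precursors, adding endomucin and CXCL12 for vessels and stroma. Fresh tissue goes to flow for lineage-negative, Sca-1-positive, c-Kit-positive cells, with CD34 and CD16/32 for myeloid and erythroid progenitors. Rare populations mean I should acquire as many events as the grafts allow.

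I will also request harvests at a few days, one to two weeks, and a month. I want to see neutrophils and macrophages fade while progenitors remain, and the middle harvest should catch any cartilage before it ossifies.

Origin comes last. I will co-stain GFP with osteopontin, collagen II and perilipin, expecting the CD45-positive blood cells to lack GFP. Only identified, GFP-positive tissues go in the donor column.

My heading will say "marrow-like," since we have no long-term reconstitution data. Any zero under fat will describe these grafts without ruling out adipogenic ability.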